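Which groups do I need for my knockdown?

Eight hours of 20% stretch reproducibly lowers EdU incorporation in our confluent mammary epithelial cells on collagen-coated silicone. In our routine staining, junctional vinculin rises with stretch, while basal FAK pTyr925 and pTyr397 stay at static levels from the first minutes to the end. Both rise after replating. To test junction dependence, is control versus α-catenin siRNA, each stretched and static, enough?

Yes, those four conditions address your question.

The design needs more when stretch activates focal adhesion kinase (FAK) through matrix adhesions. FAK's push toward proliferation can then hide junctional inhibition, and the whole comparison has to be run with FAK inhibited. Your FAK phosphorylation stays level throughout stretch, using stains that can detect an increase, and the cells evidently feel the strain. You have no such rise to block.

Go ahead with both siRNAs at matched confluence in normal calcium, and verify the depletion. Keep your current stretch schedule, labeling with 10 µM EdU for the closing two hours. For each siRNA, divide the stretched positive fraction by the static fraction from the same day. Compare the log ratios over at least four independent experiments. If the control ratio stays below one and the knockdown ratio moves toward one, the response depends on α-catenin, which supports a junctional mechanism.

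Responses to junctional load vary from lab to lab, so confirm that control-transfected cells still show your decrease, and recheck the staining if you change cell lines.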